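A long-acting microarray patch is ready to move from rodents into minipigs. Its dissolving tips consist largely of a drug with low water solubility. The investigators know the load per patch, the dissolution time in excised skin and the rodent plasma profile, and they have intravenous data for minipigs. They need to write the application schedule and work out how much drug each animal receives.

Lasting plasma exposure comes only from drug that stays behind when the patch is lifted. For that, a tip must penetrate, take up water and separate. We can therefore write, approximately,

F(T) = p × s(T) × a,

where F is the absorbed fraction, T is wear time, p is the fraction inserted, s is the share of that released by removal, and a is the share of released drug absorbed.

Copying the rodent schedule with a small insertion discount adjusts p and assumes s is unchanged. Yet s can be near zero after a day in living minipigs, making the forecast over twentyfold too high. Their thick skin probably supplies less water than thin rodent skin or buffer-soaked tissue. Each step follows from this.

1. Because s depends on living skin, pilot the final patch and dressing in minipigs for 24 hours, 48 hours and a longer period. Failing that, put these arms in the main study.
2. Because unreleased tips leave with the patch, examine it microscopically and assay patch, dressing and wipes. Surviving tips with high residue call for longer wear. Low p looks similar, so image insertion in vivo if possible.
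3. Because a depot sustains exposure, sample plasma just before removal, closely afterward, daily for a week and then weekly. The assay should cover delivery from under 1% to about 60%.
4. Because area under the plasma curve (AUC) scales with absorbed dose, calculate F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose).
5. Because absorption and recovery are incomplete, treat load minus residue as a ceiling, and assay the skin site for unabsorbed drug.
6. Because s eventually plateaus, select the shortest tolerated T with no tips remaining, stable residue and exposure that outlasts removal.

Two days is a thinly supported starting point. Soluble drugs, quickly separating tips and human skin may need less.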